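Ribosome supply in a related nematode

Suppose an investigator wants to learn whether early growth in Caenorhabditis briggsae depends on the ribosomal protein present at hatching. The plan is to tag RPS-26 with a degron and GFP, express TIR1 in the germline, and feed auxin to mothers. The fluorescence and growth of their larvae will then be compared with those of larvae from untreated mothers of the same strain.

Reading normal growth as tolerance of low RPS-26 would be wrong if the larvae were never depleted. In C. elegans, maternal auxin lowers hatchling RPS-26 and slows early growth with sun-1p::TIR1, yet a gld-1p line leaves levels unchanged. The cause is unsettled, and the same risk needs checking in C. briggsae. Try sun-1p first, with 250 µM IAA for 24 hours from L4, and hatch embryos without auxin. Taking the C. elegans drop of roughly a tenth as a guide, confirm lower GFP per pixel at hatching before interpreting growth.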